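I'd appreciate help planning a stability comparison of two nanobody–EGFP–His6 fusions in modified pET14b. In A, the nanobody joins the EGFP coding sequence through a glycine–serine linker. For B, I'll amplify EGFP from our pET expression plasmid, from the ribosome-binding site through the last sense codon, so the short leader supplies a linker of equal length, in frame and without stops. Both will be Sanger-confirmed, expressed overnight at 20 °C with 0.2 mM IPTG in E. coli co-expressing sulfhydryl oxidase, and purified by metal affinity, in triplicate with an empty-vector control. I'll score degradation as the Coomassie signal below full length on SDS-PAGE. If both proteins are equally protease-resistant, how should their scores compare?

The comparison assumes that any short material not caused by proteolysis is the same for A and B, so I want to check what differs between them. Their linkers match in length, but B's is encoded by a working translation initiation region. Amplifying from the ribosome-binding site places a strong Shine–Dalgarno sequence inside the fusion message, correctly spaced ahead of EGFP's ATG. Being in frame and free of stops allows the fusion to be made, but does nothing to prevent ribosomes from starting there too.

That would produce EGFP–His6 of about 28 kDa alongside the fusion of roughly 42 kDa. It would fold well, bind the metal resin and run almost exactly where a linker-cleavage product would. Is there likely to be enough to matter? Even a tenth of the lane would distort a comparison of fairly stable proteins. Ribosomes arriving from upstream may reduce internal initiation, but this site was chosen for high expression, and free EGFP may be recovered more efficiently than a disulfide-dependent fusion. I expect a conspicuous band, possibly a dominant one.

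Would this cancel against A? Even if A retains the ATG, its glycine–serine linker should initiate far less well, although I would check it for GGAGG-like runs. The empty vector cannot reveal the product, and Sanger sequencing will simply confirm the design.

So I expect B to score as more degraded even if the proteins are equally protease-resistant, with the excess concentrated near 28 kDa. I would rebuild B with synonymous changes that destroy the Shine–Dalgarno sequence, and remove EGFP's initiating ATG from both constructs. To confirm the cause, you could put a stop codon in B's nanobody and see whether the band persists. With the existing constructs, isolate full-length protein by size exclusion and measure its loss over time in lysate or protease.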